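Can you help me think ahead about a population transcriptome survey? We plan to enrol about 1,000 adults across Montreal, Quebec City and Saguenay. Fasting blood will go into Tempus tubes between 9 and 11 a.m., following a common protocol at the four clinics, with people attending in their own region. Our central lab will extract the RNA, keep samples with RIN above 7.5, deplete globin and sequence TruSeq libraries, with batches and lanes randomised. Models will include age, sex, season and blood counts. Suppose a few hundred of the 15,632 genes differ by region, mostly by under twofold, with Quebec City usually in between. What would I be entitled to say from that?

Because people attend clinics in their own region, a clinic effect would look like a regional one, and randomising sequencing batches would not remove it. The question is how much room the clinics have to alter the RNA.

The main way handling changes a blood transcriptome is that living cells keep responding while a tube waits or travels. Tempus reagent lyses them and stabilises the RNA at the draw, so ordinary differences in bench time and shipping have little effect. Fasting and the two-hour window limit meal and circadian differences, extraction is central, and the RIN cutoff removes appreciably degraded samples. To produce hundreds of differences, a clinic would probably need a consistent protocol departure, such as poor mixing or prolonged warm storage, which would tend to show in routine yield and quality figures. Nothing here suggests that, and one errant clinic would not readily put Quebec City between the other two regions.

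You would be entitled to say that whole-blood expression differs modestly by region among your participants, in roughly 2% of the genes tested, after adjustment for age, sex, season and blood counts, with Quebec City usually intermediate between Montreal and Saguenay. Report the effect sizes and multiple-testing threshold, and describe it as an association with region of residence, whose environmental, lifestyle or genetic causes remain to be established.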